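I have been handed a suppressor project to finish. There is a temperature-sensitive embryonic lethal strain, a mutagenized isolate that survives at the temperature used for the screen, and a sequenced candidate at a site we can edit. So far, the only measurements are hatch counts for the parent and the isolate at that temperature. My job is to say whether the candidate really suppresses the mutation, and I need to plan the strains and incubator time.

First I must find the temperature at which the parent just begins to survive, working down from the screening temperature in 0.5°C steps, and test the recreated allele there too. The isolate may have cleared the screen with assistance from other variants. My clean edit will lack them, so it could restore some function and still give dead embryos. Half a degree cooler might be enough to show it, although I cannot assume a standard offset.

I will need independent edits in the parent, a reversion in the isolate, and the allele in wild type. I will fix the temperatures in advance, covering every step down to the threshold, and report each one. Parent and isolate go alongside every time, with identical shifts and a thermometer at the plates.

My readout is hatched over laid for each mother. If the allele has its own cost, my baseline is the product of the single-mutant viabilities.

Rescue only at the cooler steps would mean partial suppression. I will say no only if the edit fails near the threshold and reversion makes no difference.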